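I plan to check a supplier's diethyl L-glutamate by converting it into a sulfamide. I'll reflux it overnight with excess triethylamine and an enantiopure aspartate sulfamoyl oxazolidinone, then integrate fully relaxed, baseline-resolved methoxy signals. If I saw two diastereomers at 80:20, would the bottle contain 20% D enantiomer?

Best answer: Integration error is the usual objection, but relaxed, resolved signals take care of that. What concerns me is that your test reacts the sample hard before reading it, which can generate the very species you're counting. In DNA footprinting, the reagents unexpectedly cut a thymine substitute, nobody knows how, and the bands can be misread as exposed guanines.

Your reflux could likewise supply the second signal, and you'd reject a good bottle. Even published oxazolidinone conditions can give diastereomers from enantiopure aspartate and glutamate, probably by deprotonation. Data are scant, but plan on doubled peaks being possible with perfect material.

Instead, convert the aspartate hydrochloride to its sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride, heated without base. Mix in your glutamate on ice, add triethylamine last, and give it 30 minutes at room temperature. Put authentic L-glutamate ester through the same procedure. It should give one diastereomer before you blame the supplier.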